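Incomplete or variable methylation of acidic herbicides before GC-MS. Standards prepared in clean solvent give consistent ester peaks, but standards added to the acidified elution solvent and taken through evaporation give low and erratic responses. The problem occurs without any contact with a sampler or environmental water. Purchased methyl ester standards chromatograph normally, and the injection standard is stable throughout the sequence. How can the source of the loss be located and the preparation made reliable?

My best bet is that residual acid or water from the elution solvent is spoiling the methylation. Both can concentrate during evaporation, and acid consumes diazomethane or TMS-diazomethane. Next come evaporation losses, then adsorption to glass or poor redissolution. Your ester and injection standards largely clear the instrument.

To locate the loss, run three sets in triplicate against a directly methylated standard: acids spiked into the residue of evaporated blank eluent, acids evaporated from unacidified solvent, and acids evaporated from acidified eluent. A low first set indicates inhibited methylation, while a low second set indicates evaporation or adsorption. If only the third is low, suspect acid-promoted loss during drying.

For inhibition by acetic or formic acid, evaporate just to dryness so that no acid remains. For a mineral acid, dilute the eluate with water, adjust below pH 2 and extract into MTBE or ether. Dry over acidified sodium sulfate, since untreated salt can retain the herbicides. Methylate with fresh reagent and 10 to 20% methanol for 30 minutes, checking that the yellow colour persists. Both reagents are highly toxic by inhalation, and diazomethane is explosive, so use a hood and appropriate shielding.

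For physical losses, use silanised tubes and gentle nitrogen at 30 to 35 °C, stopping near 0.5 mL provided the eluent acid has been removed. Add 2,4-dichlorophenylacetic acid before evaporation to monitor each preparation.

If results remain erratic, negative electrospray LC-MS/MS avoids methylation altogether.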